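Read hastily, an unchanged methane rate after adding the inhibitor BES says that methanogens contribute nothing. But in oxygenated lake water BES can also boost production, perhaps through photosynthetic bacteria, so a loss could be hidden by a gain.

My autophagy reading has a similar catch. Drugs that halt cellular recycling make reporter spots pile up, but with time they shift counts in recycling-deficient mutants too, possibly through unrelated disturbances. Both numbers mix the intended action with an uninvited one.

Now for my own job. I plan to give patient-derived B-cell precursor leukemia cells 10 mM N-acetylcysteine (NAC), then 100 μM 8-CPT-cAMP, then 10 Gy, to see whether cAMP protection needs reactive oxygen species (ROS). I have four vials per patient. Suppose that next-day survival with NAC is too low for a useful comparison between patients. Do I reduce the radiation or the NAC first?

I too would be treating a drug's net effect as the work of one target. NAC is my BES, and dead cells are my spots. Deaths from any side action would inflate my estimate of how much protection needs ROS.

And NAC does have one in these cells: with 8-CPT-cAMP it sets off apoptosis, probably involving EPAC signaling and prolonged calcium elevation. That needs no irradiation, so less radiation won't cure it. The autophagy people can look for a gentler exposure, but lower NAC doses haven't been shown to be safe, and subtracting the background won't recover the answer.

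I'll switch to ascorbate, 100 μM for an hour before the agonist. The first vial goes to unirradiated vehicle, agonist, ascorbate and both, since scavenger alone would miss an interaction. If the pair is nontoxic, I'll repeat all four with and without irradiation, checking ROS suppression at two hours and death at 24.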